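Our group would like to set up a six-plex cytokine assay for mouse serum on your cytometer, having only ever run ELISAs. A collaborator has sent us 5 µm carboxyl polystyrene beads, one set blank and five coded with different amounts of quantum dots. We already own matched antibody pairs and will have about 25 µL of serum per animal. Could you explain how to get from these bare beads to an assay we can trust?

You'll build a sandwich ELISA on each bead set, with the blank as your sixth code and phycoerythrin (PE) replacing the enzyme. First run the bare beads to confirm that all six separate and leave the PE channel reasonably clear.

Couple each carrier-free capture antibody separately. Activate a million beads with 5 mg/mL each of EDC and sulfo-NHS in 100 µL MES, pH 6, for 20 minutes. Wash, rotate with 5 to 10 µg antibody for two hours, then block and refrigerate in PBS with 1% BSA, protected from light.

Check coupling on every set with a PE-labeled anti-species antibody. Dots can collect at the surface and block carboxyls, so coded beads may take less antibody than the blank. If so, give your scarcest cytokines the sets that couple best.

Mix 2,000 beads per set with 10 µL serum diluted to 50 µL, which allows duplicates. Shake for two hours, then one hour with biotinylated detection antibodies (1 µg/mL), then 30 minutes with streptavidin-PE (2 µg/mL), washing between steps. Collect 300 singlets per set and fit median PE from eight standards with a five-parameter logistic curve.

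Validate before using study samples. Test each cytokine alone with the full panel for cross-reactivity, then use pooled serum to check for 70 to 130% spike recovery, dilution linearity and between-day CVs below 20%. Poor recovery usually calls for a serum-matched standard diluent.

Finally, compare a few samples with your ELISAs, including serum from stimulated mice, since healthy levels are often undetectable.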